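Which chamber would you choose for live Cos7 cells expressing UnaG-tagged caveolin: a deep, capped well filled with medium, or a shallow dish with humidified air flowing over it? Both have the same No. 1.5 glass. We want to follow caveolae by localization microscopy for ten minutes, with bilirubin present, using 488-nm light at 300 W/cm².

Optical quality won't decide it, since the glass is identical. The real difference is how freely air reaches a strongly illuminated sample. Aeration seems kind to cells, but under intense light it feeds oxidation, which ends flashes early and probably causes cellular injury.

In the shallow dish, UnaG would switch off so quickly that you would miss many molecules, and the cells could freeze, making mobile caveolae look anchored.

Take the deep well, but a cap alone won't remove dissolved oxygen. Use a scavenger together with bilirubin: UnaG goes on blinking, with about fivefold longer events and more photons from each. Fill the well with phenol-red-free, high-glucose DMEM containing 2% glucose and 75 mM HEPES at pH 8, adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin just beforehand. In this medium Cos7 cells survive more than three hours after up to fifteen minutes at your intensity. Return them to growth medium when you finish, and compare their internal movement with that of unlit cells.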